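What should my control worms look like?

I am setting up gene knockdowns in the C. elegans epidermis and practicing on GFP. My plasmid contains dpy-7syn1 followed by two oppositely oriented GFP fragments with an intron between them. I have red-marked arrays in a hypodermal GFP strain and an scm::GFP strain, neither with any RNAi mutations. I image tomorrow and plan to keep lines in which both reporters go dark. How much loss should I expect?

Expect strong hypodermal loss and a seam that looks as bright as ever. Your selection rule would discard the lines you want.

It is natural to think that systemic RNAi must carry silencing between touching tissues, but your hairpin can act locally without any transport mutation. You also picked the right driver. The two GATA changes in dpy-7syn1 remove the weak activity that the native promoter has in dividing seam cells.

Tomorrow, begin with non-red siblings and establish a separate exposure for each reporter. Leave those settings alone for the red animals. Lengthening the exposure to find leftover hypodermal signal can saturate the seam and conceal a real decrease. Record absent, reduced or unchanged fluorescence worm by worm, because some carriers will lose the hypodermal signal entirely and others only partly. Keep lines that silence the hypodermis and spare the seam.

Treat this as a real test. Seam sparing rests on limited visual evidence, and other groups have mixed results, including spread from other tissues. If scm::GFP drops, repeat in sid-1 animals, where rescue implicates RNA movement and no rescue suggests expression in the seam.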